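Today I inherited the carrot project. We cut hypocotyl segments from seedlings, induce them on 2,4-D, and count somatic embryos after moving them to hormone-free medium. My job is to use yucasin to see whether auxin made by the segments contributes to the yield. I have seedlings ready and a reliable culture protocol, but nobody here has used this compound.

The natural first move is to drop the cut segments straight onto yucasin plates. That worries me, because freshly dissected Arabidopsis embryos can all die when treated that way, whereas a day without the inhibitor lets them survive. If my segments died, I could mistake their empty plates for an absolute need for auxin synthesis, even with perfect controls.

That warning rests on one laboratory's experience with another tissue, so I need to check carrot myself. I will start some segments on yucasin immediately and others after one day on ordinary induction medium. Each schedule gets several doses and a matched DMSO control, and I will transfer every group on day 1 to keep handling equal. The Arabidopsis range of 50–150 µM is only a starting guess.

I will log survival and growth independently of embryo counts, then choose conditions under which treated segments stay alive. Any zero without confirmed survival goes down as inconclusive. If living segments yield fewer embryos, I will check specificity by titrating L-kynurenine and an IAA rescue.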